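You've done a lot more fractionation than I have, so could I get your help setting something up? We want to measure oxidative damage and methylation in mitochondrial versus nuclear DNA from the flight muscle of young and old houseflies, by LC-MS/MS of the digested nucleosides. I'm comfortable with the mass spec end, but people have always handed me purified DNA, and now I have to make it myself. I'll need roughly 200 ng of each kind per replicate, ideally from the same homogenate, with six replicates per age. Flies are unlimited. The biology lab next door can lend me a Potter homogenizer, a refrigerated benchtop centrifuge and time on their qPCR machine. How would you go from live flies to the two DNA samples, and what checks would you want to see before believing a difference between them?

I'd split each homogenate by centrifugation, piloting 200 thoraces per replicate because mtDNA yield will be limiting.

1. Chill flies and isolate thoraces. Homogenize gently in ten volumes of cold 250 mM sucrose, 10 mM HEPES pH 7.4, 1 mM EGTA and 0.1 mM deferoxamine, then filter through mesh.
2. Spin at 1,000 × g for 10 minutes. Wash this nuclear pellet twice with 0.5% Triton in buffer to lyse trapped mitochondria.
3. Much nuclear DNA can survive that spin, so clear the supernatant again at around 6,000 × g, then pellet mitochondria from the new supernatant at 13,000 × g, each for 10 minutes. Large flight muscle mitochondria may also pellet early, so pilot 2,000, 4,000, 6,000 and 8,000 × g. Assay both pellets by qPCR for a mitochondrial and a single-copy nuclear gene, and choose the best final ratio that leaves enough DNA.
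4. Treat mitochondria with DNase I (100 U/mL, 30 minutes, room temperature) in EGTA-free buffer with 5 mM magnesium. Stop with excess EDTA and wash.
5. Extract both with proteinase K, RNases A and T1, and sodium iodide precipitation. Keep deferoxamine present, and avoid phenol and drying, which promote oxidation.

Before believing a difference, I'd want qPCR showing over 90% purity by mass (a 1,000:1 mitochondrial to nuclear copy ratio is only about 2% mtDNA). Exonuclease V can remove residual linear DNA, but also removes broken mtDNA.

Check bacterial 16S, residual ribonucleosides and enzyme-only blanks, since contamination easily swamps fly methylation. Use isotope-labelled standards, and process both ages together from independent cages. Finally, give some nuclei the mitochondrial incubation without DNase. If their 8-oxo-dG rises comparably, handling could explain your difference.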